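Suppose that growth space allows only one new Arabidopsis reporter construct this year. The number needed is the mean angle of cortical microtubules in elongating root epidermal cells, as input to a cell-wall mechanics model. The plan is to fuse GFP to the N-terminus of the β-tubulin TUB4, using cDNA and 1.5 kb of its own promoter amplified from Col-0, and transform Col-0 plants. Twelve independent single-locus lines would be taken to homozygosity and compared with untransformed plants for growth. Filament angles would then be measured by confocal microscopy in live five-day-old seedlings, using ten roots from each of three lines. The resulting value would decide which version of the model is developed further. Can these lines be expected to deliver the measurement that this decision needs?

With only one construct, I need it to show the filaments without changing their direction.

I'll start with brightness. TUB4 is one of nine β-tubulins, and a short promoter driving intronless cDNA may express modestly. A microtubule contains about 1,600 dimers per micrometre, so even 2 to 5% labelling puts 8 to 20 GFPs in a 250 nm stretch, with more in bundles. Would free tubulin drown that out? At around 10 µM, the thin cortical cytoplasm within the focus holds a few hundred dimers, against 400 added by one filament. But that sum assumes tagged dimers join filaments as readily as native ones. If root cells discriminate against them, the GFP ends up in the background and my contrast disappears, however bright the line is. So I need to know how this fusion partitions in roots.

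Arithmetic won't give me that. Only experiment does, and the few results available are unfavourable: ordinary GFP–TUB4 tends to stay soluble in root cells, although it marks microtubules above ground. Screening extra transformants is unlikely to help, and driving it hard with 35S can stunt seedlings. Nor could I have guessed the known workaround, a single T166A substitution in TUB4 that gets it into root microtubules efficiently.

I don't expect the planned lines to yield the mean angle, then. I'd make the T166A version under the same native promoter, which costs one mutagenesis step and no additional growth space. I'd put the earliest transformants under the confocal to make sure I can trace filaments in elongating root epidermis. Plants carrying this variant appear to grow normally, but the support is slight, so the comparison with untransformed roots stays in the plan.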